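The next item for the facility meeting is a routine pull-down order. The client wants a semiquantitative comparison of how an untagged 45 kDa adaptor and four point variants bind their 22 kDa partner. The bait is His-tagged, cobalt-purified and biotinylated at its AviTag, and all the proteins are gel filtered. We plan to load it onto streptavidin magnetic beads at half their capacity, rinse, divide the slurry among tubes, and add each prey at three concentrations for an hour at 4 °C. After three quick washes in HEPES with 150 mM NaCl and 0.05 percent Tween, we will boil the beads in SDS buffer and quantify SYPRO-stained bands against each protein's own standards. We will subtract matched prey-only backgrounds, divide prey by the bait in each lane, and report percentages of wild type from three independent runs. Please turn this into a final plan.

We will be reading a weaker prey band as weaker binding, so what else could weaken it? A tube might receive fewer beads or lose some during washing, but we load one batch before dividing it and normalise to the bait in each lane. Variants might stain differently, but each has its own standards. A sticky variant could look like a good binder, which the matched prey-only tubes should expose, and gel filtration makes aggregates less likely to begin with.

Boiling deserves some thought because it releases streptavidin along with our proteins. Its monomer runs at roughly 13 to 16 kDa, clear of the 22 kDa bait and 45 kDa prey, and any surviving oligomers should also appear in the prey-only lanes. Recovery of biotinylated bait may be incomplete, but with identical beads and heating, that fraction should largely cancel when we express results relative to wild type. Free biotin should have gone during purification, and unbiotinylated bait leaves in the rinse.

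Could a real difference be hidden? A weakened variant might match wild type if both saturate the bait, but three concentrations give us a fair chance of seeing them separate at the low end. Conversely, a complex that dissociates quickly will lose prey during the washes, so retention may exaggerate a change in affinity. That would matter if the client wanted dissociation constants, but it is an ordinary limit of a semiquantitative comparison. None of these risks seems likely enough to justify extra work.

We will run the order as proposed: load the beads to half capacity, rinse and divide them, bind each prey at three concentrations for an hour at 4 °C, wash three times, boil and quantify by SYPRO. The client will receive background-subtracted, bait-normalised binding as a percentage of wild type at each concentration, from three independent runs.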